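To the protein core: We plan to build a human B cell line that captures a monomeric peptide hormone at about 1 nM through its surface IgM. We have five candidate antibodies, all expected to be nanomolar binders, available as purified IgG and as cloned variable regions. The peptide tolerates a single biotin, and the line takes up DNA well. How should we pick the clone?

Your most convenient test material differs from your final product, and a comparison made in one molecular format may not carry into another. Among insulin antibodies, limited evidence shows that the weaker soluble IgG can make the better B cell receptor, even with monomeric antigen and matched expression. The reason is unknown. For your hormone this is only a suspicion, but running the IgGs on our surface plasmon resonance instrument could lose you the best clone.

Since soluble affinity may misrank the receptors, choose on cells. Express all five as membrane IgM in your line, with a nonbinding control. Stain surface immunoglobulin with a Fab and compare cells of equal brightness. Titrate the biotinylated peptide from below 1 nM to saturation, then follow dissociation in excess unlabeled peptide. Pick by fractional occupancy at 1 nM, backed by half-life.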